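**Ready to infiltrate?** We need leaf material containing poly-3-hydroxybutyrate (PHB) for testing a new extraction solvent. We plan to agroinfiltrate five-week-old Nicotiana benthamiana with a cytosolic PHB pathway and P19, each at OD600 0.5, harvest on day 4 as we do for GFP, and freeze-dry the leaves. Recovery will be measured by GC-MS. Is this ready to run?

**Best answer.** Not with a collection date inherited from a different, quicker readout. Until enough time has passed, a slow process looks just like one that has failed, so a borrowed deadline understates what it can deliver. Immunologists meet this in horse blood, where the light from stimulated white cells peaks much later than reported for several other mammals, for unknown reasons. A recording timed for those species stops while the signal is still climbing.

Your deadline comes from GFP, and your slow process is polymer accumulation. You could end up extracting leaves with almost nothing in them and blaming the solvent.

Cytosolic PHB can be undetectable on days 3–5, just when reporters are brightest, probably because it builds up slowly while expression fades. Mark the infiltrated areas, infiltrate them again on day 5 with the same mixture from fresh cultures, and harvest on day 13. Keep both changes, since nobody has separated their contributions. Note any leaf damage, but don't harvest early merely for fear of toxicity. Before testing the solvent, confirm by your established assay that the batch exceeds both pathway-free leaves and the quantification limit.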